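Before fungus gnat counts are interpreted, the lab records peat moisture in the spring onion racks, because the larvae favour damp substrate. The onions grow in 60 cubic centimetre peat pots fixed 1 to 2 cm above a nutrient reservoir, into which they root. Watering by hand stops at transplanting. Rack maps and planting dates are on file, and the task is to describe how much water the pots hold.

Moisture differences in these racks can develop as roots reach the reservoir. Three or more clinging together may wick a pot to over 70% water, while an unconnected one may sink under 30%. Assuming that unwatered means dry would miss the dampest pots.

1. Record gap and pot height, since greater heights reduce wetting.
2. View roots where they hang, because lifting makes them clump.
3. Label each pot as unconnected, joined by separate roots or joined by a continuous wet bundle. This distinction matters most, as bundles supply the wick.
4. Oven dry peat from each class and calculate percent water as 100 × grams lost / 60. Measurement is necessary because separate roots give no reliable prediction, and the guide values are thinly supported and come from another crop.
5. Sample both after transplanting and after establishment, since dry pots may become wet.
6. Report frequency, moisture and gnat counts by class, because a rack average hides the extremes.
7. Split a few bundles and compare those pots with intact ones. Extra drying supports wicking as the cause.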